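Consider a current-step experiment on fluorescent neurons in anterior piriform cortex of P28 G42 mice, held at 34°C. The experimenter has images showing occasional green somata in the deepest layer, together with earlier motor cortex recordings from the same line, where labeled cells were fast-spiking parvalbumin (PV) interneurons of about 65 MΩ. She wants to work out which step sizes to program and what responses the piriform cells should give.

Begin with how a neuron enters the dataset. Let n(k) be the local density of cell type k, and p(k) its probability of expressing the transgene. Labeled density is D = Σ n(k)p(k). If type k has mean property x(k), unbiased sampling of green cells gives

mean x = Σ n(k)p(k)x(k) / D.

Borrowing motor cortex values assumes that a fall in D shrinks every term equally. But p(k) can change between regions separately for each type. A low D may therefore mean that another type dominates the sum, and widening the old range leaves it centered on the wrong neuron.

Piriform G42 cells behave like such a different type. They have roughly 450 MΩ resistance, 1 ms spikes, marked adaptation and maximum rates around 70 Hz. The procedure follows from this reasoning.

1. Since D is visible before patching, compare density and depth against PV-Cre labeling or PV staining.

2. Since ΔV = RΔI, choose ΔI = ΔV/R. A 4.5 mV deflection takes about 70 pA at 65 MΩ but just 10 pA at 450 MΩ. Program 5–10 pA passive steps and roughly 10 pA steps near threshold. At 20 kHz, a 1 ms half-width spans 20 samples; narrower control spikes call for faster sampling.

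3. Since tissue condition also affects x, record labeled neocortical cells in the same slices. Normal fast spiking there makes that explanation unlikely.

4. Since the region might alter all PV cells, record local PV-Cre cells too. Tabulate resistance, time constant, rheobase, half-width, maximum rate, adaptation ratio, sag and interspike interval variability. Remove units with z = (value − pooled mean)/pooled standard deviation, then apply Ward clustering. A separate reporter cluster cannot represent PV cells generally.

5. Since firing does not establish protein expression, stain for PV.

The numerical values have limited support, all from young mice, so recalculate the steps from each cell's measured resistance.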